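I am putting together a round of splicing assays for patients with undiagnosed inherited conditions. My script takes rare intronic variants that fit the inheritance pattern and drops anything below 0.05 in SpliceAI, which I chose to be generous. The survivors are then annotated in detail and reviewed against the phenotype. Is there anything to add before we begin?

Your script drops variants before annotating them. Even 0.05 is too strict for some branchpoint disruptions, because real ones can score zero. Add a parallel route ahead of that filter. Using experimental and predicted maps together, collect substitutions and deletions overlapping a branchpoint or its two upstream neighbors. Order them independently, putting deleted motifs and branchpoint or −2 changes on top. Collect a further set that introduces an acceptor dinucleotide between the branchpoint and the existing acceptor, regardless of strength. Guarantee each set some assays, with SpliceAI playing no part in their ranking.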